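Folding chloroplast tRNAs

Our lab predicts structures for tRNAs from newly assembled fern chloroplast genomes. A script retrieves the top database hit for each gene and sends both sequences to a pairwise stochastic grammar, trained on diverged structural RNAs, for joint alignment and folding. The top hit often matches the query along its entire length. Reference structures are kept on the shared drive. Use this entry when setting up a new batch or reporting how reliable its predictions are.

1. Check each hit's identity, and never accept an exact match as the production partner. Training on diverged RNAs can teach a grammar that conserved sites pair. An exact match is conserved in loops as well as stems, so the model can add pairs without getting any more right.

2. Search further down the hits for a homolog at about 55–80% identity. Its substitutions carry structural information and can improve accuracy substantially. Sensitivity gains largely vanish above 90% or below 25%.

3. Use the single-sequence grammar when every hit is identical. You should find as many true pairs with fewer false ones.

4. Before benchmarking, train both grammars on one set of structures, so that training differences cannot explain the outcome. Fold each reference tRNA by itself, with its own copy as a control, and with a diverged homolog. Score only the reference tRNA to keep the runs comparable.

5. Record sensitivity (correct pairs over reference pairs) and positive predictive value (PPV, correct pairs over predicted pairs) in separate columns. Sensitivity ignores surplus pairs. Expect the copy control to leave it steady while costing somewhere near five to ten points of PPV.

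6. Divide sensitivity by PPV to obtain predicted pairs per reference pair. A rise in the copy control with steady sensitivity means overcalling. If sensitivity falls sharply, check the implementation, because this bias does not predict that.

7. From the emission tables, calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A result above one suggests that matches promote pairing. It is only a guide, since transition probabilities matter too.

8. Sort benchmark results into identity bins, and repeat this whenever the model changes. These expectations come from a single grammar using its most probable parse on short RNAs. The conservation explanation has not been tested directly, and harm from nearly exact matches is an extrapolation. Energy-based tools that ignore conservation, and models that adjust for evolutionary distance, may be unaffected.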